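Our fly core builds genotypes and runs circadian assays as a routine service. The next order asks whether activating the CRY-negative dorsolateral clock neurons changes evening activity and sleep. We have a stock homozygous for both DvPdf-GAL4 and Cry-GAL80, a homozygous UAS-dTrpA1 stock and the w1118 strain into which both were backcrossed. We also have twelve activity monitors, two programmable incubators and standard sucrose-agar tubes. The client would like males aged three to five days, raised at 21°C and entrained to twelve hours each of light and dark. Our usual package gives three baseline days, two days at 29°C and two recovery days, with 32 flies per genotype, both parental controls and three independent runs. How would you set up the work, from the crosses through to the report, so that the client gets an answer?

Warming to 29°C will itself shift evening activity and redistribute sleep, but both parental controls experience the same step, so you can ask whether the experimental flies change more than either. The shared w1118 background makes strain differences an unlikely explanation, and rearing at 21°C should keep dTrpA1 essentially closed during development.

The harder question is which neurons produce the change. DvPdf-GAL4 also drives in the PDF neurons and some CRY-positive evening cells, and you rely on Cry-GAL80 to exclude them. Your stock has two copies of the repressor, but its progeny from the dTrpA1 cross will have only one. If that leaves some GAL4 active, heat could stimulate those strong pacemakers and alter evening activity and sleep. The effect would exceed both controls, reverse on cooling and repeat in all three runs, while being credited to the wrong cells. I cannot say that your stock leaks, but the risk is plausible and the behavioral package would not reveal it.

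I would therefore obtain a UAS-GFP line, cross it to the driver stock, and stain about ten male brains for GFP and PDF after your temperature schedule. You want roughly three dorsolateral cells per hemisphere, with the PDF neurons and fifth small ventral cell dark. If the CRY-positive cells show through, build Cry-GAL80 into the dTrpA1 stock to supply a second copy, and recheck at that dose. Once the pattern is clean, cross driver virgins to dTrpA1 males, and each stock to w1118 with the transgenes entering from the same parent. Raise and entrain at 21°C, load 32 males aged three to five days per genotype, and run your usual package three times. Report activity and sleep profiles, changes from baseline against each control with run as a block, and recovery, alongside the images showing which cells were targeted.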